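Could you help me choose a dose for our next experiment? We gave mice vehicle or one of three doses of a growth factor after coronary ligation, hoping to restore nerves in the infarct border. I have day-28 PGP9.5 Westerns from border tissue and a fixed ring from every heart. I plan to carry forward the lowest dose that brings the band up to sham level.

Choose the dose from the rings. PGP9.5 is UCHL1, most of which comes from cardiomyocytes even in sham myocardium. Infarction raises their expression, so your target could be met without any nerves returning.

Stain matched border sections for PGP9.5, troponin T and tyrosine hydroxylase. Divide the area of fibers outside myocytes by myocardial area, average per mouse, and record myocyte size. Take the lowest dose that restores density toward sham with both nerve markers. The exact myocyte share is thinly documented, and establishing yours would require denervated or cell-specific knockout tissue.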